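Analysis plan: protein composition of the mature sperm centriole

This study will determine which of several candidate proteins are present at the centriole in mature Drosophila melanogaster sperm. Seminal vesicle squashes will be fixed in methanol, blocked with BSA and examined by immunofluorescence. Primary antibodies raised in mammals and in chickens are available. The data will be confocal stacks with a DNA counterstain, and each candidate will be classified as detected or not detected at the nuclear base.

Detection will exclude whole mammalian IgG secondaries. Most goat and donkey conjugates label this very site in the absence of primary antibody, regardless of dye or target species, so conventional staining could make every candidate appear present. Overlap with a centriole marker will not count as proof of specificity, because the false signal also partly overlaps it.

1. Mammalian primaries will be detected with alpaca VHH or chicken IgY conjugates. Chicken primaries will be detected with an anti-IgY VHH, if obtainable, or labeled directly, since goat and donkey anti-chicken reagents are themselves IgG.
2. Direct labeling will start from 2 mg/mL carrier-free antibody in 0.1 M bicarbonate, pH 8.3, reacted for one hour with a tenfold molar excess of NHS-ester dye and then desalted. Weaker signal is expected.
3. Fluorescent reagents will be applied overnight at 4 °C. Slides will receive three five-minute washes in PBS with 0.1% Triton X-100 and three in PBS before counterstaining and mounting.
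4. Each secondary will be qualified alone on mature sperm, under the experimental incubation and acquisition settings. Direct conjugates will be compared with nonimmune IgY of equal concentration and dye load. Only reagents and dilutions giving an empty nuclear base will be accepted. Earlier germ cells are ineligible as controls because they can remain unlabeled when sperm are affected.
5. Each mammalian primary will be paired with matched nonimmune IgG.
6. A candidate will be classified as detected only when its controls are blank and its signal either disappears in sperm lacking the target or is reproduced by a fluorescent fusion. Poc1B-GFP will locate the centriole, as most other markers are lost by maturity.

Support for VHH and IgY is qualitative and covers few products, and the benefit of direct labeling is inferred. Step 4 therefore applies to every reagent.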